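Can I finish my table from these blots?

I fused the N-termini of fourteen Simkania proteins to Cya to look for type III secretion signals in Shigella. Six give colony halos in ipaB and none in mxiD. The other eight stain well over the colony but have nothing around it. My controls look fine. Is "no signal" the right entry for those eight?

Best answer: Not yet, because secreted fusions often make no halo. Grow all eight in liquid in both strains, harvest during exponential growth, and immunoblot pellets beside supernatants concentrated about 25-fold. Check each construct for lysis (cAMP receptor protein stays in the pellet) and working secretion (ipaB releases IpaD).

Then correct for concentration and loading, and ask what share of the total fusion got out, compared with known secreted and non-secreted fusions. A clear share in ipaB alone earns "signal". An empty supernatant, or a trace from a hugely expressed fusion, earns "no signal".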